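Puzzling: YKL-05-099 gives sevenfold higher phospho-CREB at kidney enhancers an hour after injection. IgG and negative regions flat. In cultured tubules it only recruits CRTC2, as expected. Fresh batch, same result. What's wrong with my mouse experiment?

Probably nothing is wrong. My best bet is that YKL-05-099 is raising PTH, which your tubules have no source of. SIK inhibition releases CRTC2 without requiring CREB phosphorylation, but PTH activates renal PKA, which does both. SIK inhibitors don't always raise PTH, so check in your mice.

Less likely, you may be seeing more bound CREB. CRTC2 can stabilize CREB on DNA, and if normal hormone levels keep some of it phosphorylated, phospho-CREB ChIP will rise without any new phosphorylation.

To separate these, measure PTH in any saved serum, run total CREB ChIP on leftover chromatin and blot for phospho-CREB, total CREB and phospho-PKA substrates. A matching rise in total CREB binding favors recruitment, while increased phosphorylation favors an upstream signal. Whole kidney can dilute a local response, so trust a positive blot more than a flat one.

Next time, measure PTH, ionized calcium and phosphate at 15, 30, 60 and 180 minutes. Normal minerals don't exclude a PTH rise. Alternate drug and pH-matched vehicle animals, since handling and formulation can both affect these signals. Include a structurally unrelated inhibitor such as SK-124, which should recruit CRTC2 without raising PTH or phospho-CREB. If PTH rises, test its role with cinacalcet pretreatment or parathyroidectomy: the extra phospho-CREB should disappear while CRTC2 recruitment persists. If PTH stays flat, consider catecholamines or vasopressin, check blood pressure and try propranolol or a V2 antagonist.

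Before using more mice, though, give your tubules low-dose PTH with and without YKL-05-099. That may reproduce the whole effect in a dish.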